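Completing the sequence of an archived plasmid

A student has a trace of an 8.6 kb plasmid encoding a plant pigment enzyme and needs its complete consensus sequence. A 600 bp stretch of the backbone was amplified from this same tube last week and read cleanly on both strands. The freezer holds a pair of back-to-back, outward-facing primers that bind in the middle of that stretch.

Most people would amplify around the circle with the outward pair, and here they would be right. Such primers replace about 50 template bases with oligo sequence. When those bases are unverified, it pays to use PrimeSTAR GXL with inward primers spanning about 130 bp, which also yield the whole circle with internal copies of both sites. This student, however, has already read those bases from the same sample. She should run the outward PCR, purify and sequence the 8.6 kb band, trim the primers and close the circle with last week's sequence.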